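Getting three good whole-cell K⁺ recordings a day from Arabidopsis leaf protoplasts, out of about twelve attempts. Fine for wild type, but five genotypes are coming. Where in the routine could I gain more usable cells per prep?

The biggest gain is usually in cleaner, fresher protoplasts. One in four is already respectable, so aim for more attempts as well as better odds.

1. Peel the lower epidermis with tape and digest for about an hour in 1% cellulase R-10, 0.25% macerozyme and 0.1% BSA. This gives much less debris than slicing. Use expanded leaves from five-week-old, short-day plants.
2. Filter through 50 to 75 µm mesh and wash twice at 100 g, using wide-bore tips. Add a sucrose float if debris persists.
3. Keep the stock on ice and load a fresh aliquot every 30 to 45 minutes. If success falls after lunch, add a midday digest.
4. Pull the day's pipettes beforehand, and abandon cell-attached seals that have stopped improving after three to five minutes.
5. Seal in 5 to 10 mM Ca²⁺, then perfuse with recording solution and run the essential protocol first.
6. If cells go whole-cell before a gigaseal, try a 0 mV command for ten minutes' settling and between sweeps, since negative holding can make inward current grow until they are lost. This may not suit every prep, so check survival and input resistance on wild type. K⁺ channels stay open there, so skip leak subtraction.

For a week, note where each attempt fails. Poor seals point to digestion or debris, failed break-ins to narrow tips, and early losses to osmotic mismatch, pipette drift or the holding potential.

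Even at today's rate, twelve cells for each of five genotypes is twenty recording days, plus controls. Settle the method first, then interleave genotypes with wild type, using at least three preps each.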